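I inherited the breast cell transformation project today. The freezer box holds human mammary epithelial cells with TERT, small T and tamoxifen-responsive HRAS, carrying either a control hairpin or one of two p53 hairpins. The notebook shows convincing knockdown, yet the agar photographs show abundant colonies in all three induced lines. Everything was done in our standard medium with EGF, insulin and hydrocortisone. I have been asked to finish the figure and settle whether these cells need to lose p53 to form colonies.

What bothers me is how well the control grows. Constant EGF, insulin and hydrocortisone can carry p53-intact cells into colonies, perhaps by sparing them the stress that activates p53. Simply repeating the assay could repeat a false negative. I need three days without those supplements at the start, while RAS is on.

I'll expand the lines in complete medium without inducer and wash them in supplement-free medium. On day 0, I'll pour a 0.6% base, add cells in 0.35% agar, and cover with liquid. All three get inducer and none gets supplements. I must remember the base, since anything in it will diffuse upward.

The wells stay that way on days 1 and 2. On day 3, I'll feed complete medium plus inducer. The cells will see roughly feed concentration × feed volume ÷ total well volume, so my 0.5 mL feed in a 1.5 mL total initially gives one-third strength. Every well needs identical volumes. After that, I'll refresh medium and inducer every two to three days and count near day 21.

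My pilot will put each line through both the old and delayed schedules, with and without inducer. I'll keep whichever leaves controls sparse and knockdowns plentiful. On plastic, I'll check RAS activation without supplements and compare survival afterward.

If controls stay crowded, I'll look for serum or pituitary extract and try a longer withdrawal. I'll also check their p53 response, since withdrawal probably won't help if that is broken. If nothing grows, I'll check viability and withdraw for less time.

The support is only one cell system, with no proof that three days is best or which supplement matters, and the other settings are just convention. Stress tolerance could contribute, so if the lines separate, my legend will say that colony formation depended on p53 status after transient supplement deprivation.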